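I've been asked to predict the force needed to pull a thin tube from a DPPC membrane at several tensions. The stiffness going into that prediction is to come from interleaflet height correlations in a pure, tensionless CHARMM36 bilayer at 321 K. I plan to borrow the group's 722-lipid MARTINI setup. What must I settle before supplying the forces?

Tube force scales as the square root of the bending modulus κ, so a poorly constrained κ affects every prediction.

Box size matters most. DPPC leaflets decouple near qd ≈ 0.8 nm⁻¹ in CHARMM36, about a quarter below MARTINI's value. Stiffer coarse-grained tails, different thickness fluctuations, interleaflet packing or a fitting trade-off with the tilt modulus κθ could each contribute, with no clear favourite.

My side L would be about 15.1 nm. Taking q = (2π/L)√(i² + j²) for integer pairs gives 0.42, 0.59, 0.83 and 0.93 nm⁻¹. Just two fall under 0.9qd, and more frames won't create others.

I'll compute C(q) = Re⟨h₊(q)h₋(q)*⟩ from the leaflet heights in an atomistic pilot, then attempt to fit L²q⁴C/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴] below 0.9qd. Those three unknowns demand four or more distinct nonzero magnitudes, plus agreement between time blocks and between cutoffs.

If the pilot comes up short as expected, I'll try about 1,800 lipids, check that the uncertainty narrows, and release forces only once κ holds steady.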